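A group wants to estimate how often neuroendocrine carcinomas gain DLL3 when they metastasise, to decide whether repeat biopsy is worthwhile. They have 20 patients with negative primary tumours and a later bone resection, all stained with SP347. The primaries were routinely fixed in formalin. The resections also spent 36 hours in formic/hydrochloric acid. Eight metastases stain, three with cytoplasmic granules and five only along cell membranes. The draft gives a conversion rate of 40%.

Only the second sample in each pair went through strong acid, so processing could masquerade as conversion.

Consider how the slide arises. Tumour cells start with some true expression, typically granular and cytoplasmic. Prolonged formic/hydrochloric acid weakens that signal and can add membranous staining, even after fixation. Thus, schematically, observed staining = surviving true signal + artefact.

If the artefact were zero, 8/20 would be a minimum. Since it need not be, a membranous-only slide could come from either a negative tumour or an expressing one whose granules faded. Such a slide must be indeterminate.

It follows that supported conversions are 3/20, or 15%, with five cases unresolved. If all five proved positive, the rate would be 40%. Even that is no ceiling, because the twelve unstained metastases may have lost weak expression.

The evidence for the artefact is limited to cell lines and supplies no correction factor. Resolve the five using undecalcified or validated, gently decalcified tumour, ideally from the same lesions, before recommending repeat biopsy. Restaining these blocks cannot reverse the damage.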